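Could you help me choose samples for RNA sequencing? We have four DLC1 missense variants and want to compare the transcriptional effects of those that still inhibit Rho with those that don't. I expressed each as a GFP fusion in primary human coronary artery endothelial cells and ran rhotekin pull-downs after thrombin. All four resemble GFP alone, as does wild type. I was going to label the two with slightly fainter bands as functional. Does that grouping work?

That grouping would probably reflect noise, since your assay cannot even separate wild type from GFP. In endothelial cells, DLC1 can prevent basal Rho activation and leave bulk RhoA-GTP intact. Classify the variants by their basal response before sequencing.

1. Pair each variant with low levels of dT-2xrGBD, which is recruited to endogenous active Rho. Include wild type, GFP and inactive R677E. The last may be dominant negative, so it cannot replace GFP.
2. Film equally dense cultures on fibronectin-coated glass by TIRF, which isolates the basal membrane. Lock focus and angle, and acquire at 10-second intervals for 3 minutes before and 12 minutes after thrombin.
3. Divide each cell's background-corrected mean footprint signal at 2 minutes by its prestimulus mean. Check for shape artifacts using outlines, vehicle and an inert membrane marker.
4. Confirm in a pilot that wild type flattens the response, since existing evidence comes from few cells. Then run at least three independent experiments at comparable GFP levels.

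Group variants with flat traces as inhibitory, and those that rise like the controls as impaired.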